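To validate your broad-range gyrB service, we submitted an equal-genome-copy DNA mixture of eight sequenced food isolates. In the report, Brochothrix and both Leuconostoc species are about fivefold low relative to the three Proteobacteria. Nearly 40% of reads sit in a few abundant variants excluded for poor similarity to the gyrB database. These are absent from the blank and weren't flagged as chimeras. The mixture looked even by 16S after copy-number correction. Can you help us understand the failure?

The likeliest explanation is that our primers also amplified parE, a gyrB paralogue, from Brochothrix and Leuconostoc, and our filter discarded those reads. With broad primers, parE can supply most reads from these genera, while Proteobacteria yield only gyrB. That would explain both the shortfall and the abundant, non-chimeric variants absent from the blank. Your even 16S result points to our assay rather than your mixture.

The quickest test is to align the excluded variants against your eight genomes, so please send the assemblies. Matches to parE would confirm it. Matches to true gyrB would mean our database or similarity cutoff is at fault, which we would fix by adding references and reanalysing. Matches elsewhere would indicate mispriming and call for more stringent PCR.

If it is parE, we should classify both genes and divide each species' gyrB plus parE reads by the total for both genes. This needs no new sequencing, and should bring each isolate closer to the expected 12.5%. Brochothrix and Leuconostoc can remain low even then, so we should also check the primer sites in your genomes for mismatches. The summed counts, and any correction factors, would need testing on a second, uneven mixture.

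If the remaining bias isn't reproducible, the options are redesigned primers, or 16S for proportions with gyrB for species identification. For now, please treat the reported percentages as having failed validation, including the inflated Proteobacteria values. Keep any remaining mixture, as it is the ideal test of the fix.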